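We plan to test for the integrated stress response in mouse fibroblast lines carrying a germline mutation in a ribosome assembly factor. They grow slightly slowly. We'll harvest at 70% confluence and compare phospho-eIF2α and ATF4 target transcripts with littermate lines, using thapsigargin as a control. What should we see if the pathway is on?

You're measuring a reaction to something that has always been present, and reactions often weaken with exposure. In people, repeated mood-inducing clips keep changing reported mood while their influence on choices dwindles, for reasons unknown.

Your markers may likewise have faded under the lifelong mutation, so you could see nothing and wrongly call the pathway off. That can happen in mildly stressed K562 knockouts, probably through adaptation, and I'd suspect it here. Thapsigargin proves only that strong activation is visible.

Check ATF4 translation by flow cytometry, using a red reporter behind its two upstream open reading frames, normalised to GFP from a separate, identical promoter. Activation should raise red/GFP across lines and days. Require reversal both by wild-type rescue and by ISRIB, titrated from 500 nM for 24 hours.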